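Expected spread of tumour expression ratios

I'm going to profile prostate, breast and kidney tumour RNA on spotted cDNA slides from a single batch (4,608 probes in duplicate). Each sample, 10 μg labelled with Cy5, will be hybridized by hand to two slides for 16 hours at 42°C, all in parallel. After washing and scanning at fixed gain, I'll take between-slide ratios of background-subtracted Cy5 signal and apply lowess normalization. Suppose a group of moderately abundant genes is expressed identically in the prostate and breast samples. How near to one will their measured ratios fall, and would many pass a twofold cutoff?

The ratios should centre on one, with most falling between roughly 0.7 and 1.4, and few should pass a twofold cutoff.

Moderately abundant transcripts give signals comfortably above background and usually below saturation, where ratios behave best. Every sample carries the same dye, and lowess removes overall and intensity-dependent differences in labelling and hybridization.

Without a reference channel, differences in deposited DNA and local hybridization do remain in the ratios. The question is whether they approach twofold. For slides from one batch processed together, a reasonable rough allowance is 20–30% variation per gene per slide, or about 0.3–0.4 in log2 units. Comparing two samples increases that by the square root of two, while averaging two slides per sample reduces it by the same factor. Duplicate spots help a little more, although they share some errors. A twofold change is one log2 unit, about two and a half to three standard deviations or more away. That implies around 1% of unchanged genes crossing the cutoff, perhaps a few percent once bubbles and poor spots are included. Many would cross only if slide variation were nearer 50% or worse, which would be obvious when comparing the two slides of one sample.

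Those same-sample pairs will give you the actual spread at no extra cost. Expect a cluster around one with occasional outliers, which across thousands of probes could amount to a few dozen.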